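Blood changes slowly, a brain imager would assume, so a quick flash from a calcium indicator must come from neurons. Yet through a cleared skull, mice carrying a calcium-blind fluorescent protein can also brighten as they start running. Blood absorbs light, and narrowing vessels possibly let more through.

A skin researcher might equally assume that slowly decaying blue fluorescence comes from the metabolic cofactor NADH bound to proteins. But keratin emits the same colour and fades at a similar rate, so structural protein gets reported as metabolism. One interferer absorbs and the other emits, but each is a native part of the tissue, altering a reading that we ascribe to something else.

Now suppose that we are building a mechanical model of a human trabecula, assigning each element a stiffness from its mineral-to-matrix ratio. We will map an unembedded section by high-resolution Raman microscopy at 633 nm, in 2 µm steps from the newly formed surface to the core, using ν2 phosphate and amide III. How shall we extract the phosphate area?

Notice that our target shares every pixel with another substance, in changing proportions. Any overlap will then produce an error that changes across the map. Apatite is what we want, like calcium or NADH, and organic matrix is the bystander. Counting its scattering as mineral would inflate the young surface proportionally most, making our model too stiff there.

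An additional fitted component cannot be trusted to isolate keratin, but we are luckier. Bone's matrix produces a recognisable shoulder near 393 cm⁻¹, from about 380 to 410. Integrating it invents mineral, and anchoring a baseline on it erases some. So correct for fluorescence and fit 375–500 cm⁻¹ with five non-negative Gaussians. Hold one near 392 cm⁻¹ for the matrix, and start the others around 420, 430, 450 and 460 cm⁻¹. Give the model ratios calculated from those last four areas, added together.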